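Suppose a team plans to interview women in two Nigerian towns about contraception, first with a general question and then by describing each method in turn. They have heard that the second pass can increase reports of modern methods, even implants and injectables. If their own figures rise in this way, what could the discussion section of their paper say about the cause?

The paper can state that reporting rose, but the rise alone does not identify a cause. At selected sites in DRC, Ghana, Kenya and Nigeria, prompting usually adds a few percentage points to women's reported modern use and can roughly double implant and injectable reports. Results differ between labs, so the team should pilot the prompts locally.

Two explanations belong in the discussion, both as possibilities. Real users may stay silent at first, perhaps overlooking an old implant or hesitating to disclose covert use. Alternatively, prompts may draw false reports through agreeableness, memories of past use or interviewer effects.

To weigh them, obtain consent and check implant and injectable reports against clinic records. If prompt-only reports are confirmed about as often as spontaneous ones, that points to missed use of those two methods. Much lower confirmation suggests overreporting, although covert use may be harder to confirm.

Present spontaneous and prompted estimates together, counting first each woman's most effective method and then every method, since the rule can decide whether modern or traditional use gains more. Let the record check determine which explanation receives more weight.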